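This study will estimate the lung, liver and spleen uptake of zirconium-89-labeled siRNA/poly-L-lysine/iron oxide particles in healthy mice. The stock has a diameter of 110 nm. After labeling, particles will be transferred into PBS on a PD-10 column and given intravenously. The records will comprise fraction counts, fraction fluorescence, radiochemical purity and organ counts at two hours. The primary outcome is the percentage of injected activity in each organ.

A quick analysis of animals given the untreated pool could report capillary trapping as lung affinity, because desalting can create micron-scale aggregates that purity tests miss. Only animals dosed with filtered material will therefore enter the analysis.

After equilibration with 25 mL PBS, we will collect 0.2 mL fractions, pool about 1 mL where counts and fluorescence peak together, and pass it through sterile 0.22 µm PVDF. We anticipate losing about a fifth.

Injection volume will equal dose per kilogram × body mass ÷ filtrate concentration, calibrated against the same particles. It must meet volume limits and counting needs. Organ percentages will use injected filtrate activity as their denominator.

A nonradioactive run, sized after labeling, desalting and filtering, must first yield one population well below the pore size, with polydispersity under about 0.3. It must also confirm recovery and show free siRNA on agarose only with heparin.

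The effect of filtering on organ uptake remains inferred, so we will claim no reduction in lung signal without a direct comparison.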